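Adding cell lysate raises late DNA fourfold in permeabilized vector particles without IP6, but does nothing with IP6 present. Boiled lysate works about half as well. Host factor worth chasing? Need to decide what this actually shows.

Probably not yet. The likeliest explanation is IP6 in the lysate itself. Cells contain tens of micromolar, it survives boiling, and it would add nothing once the reaction is saturated. So far, you have shown a partly heat-stable activity that is redundant with IP6, or masked because the assay is at its ceiling.

The loss on boiling doesn't establish a protein factor, since IP6 can come down with precipitated protein. Lysate also supplies ATP and other polyanions that can affect capsid stability, while bulk protein can reduce adsorption. Its lipid and protein may soak up melittin too, and low melittin can allow late DNA without IP6, possibly because residual membrane protects the core.

I'd treat boiled lysate with phytase, boil again to inactivate the enzyme, and compare it with mock-treated lysate. Digest pure IP6 in parallel to confirm that the treatment works. In the same experiment, include lysis buffer alone, protein-matched BSA, a no-dNTP control with lysate, and an IP6 titration from about 0.1 to 100 µM. That curve will show whether the likely carryover could give fourfold.

If phytase removes the activity, put it down to inositol phosphates. If not, raise melittin with and without IP6. Losing the boost while the IP6 yield holds suggests incomplete membrane disruption. To check the heat-sensitive half, dialyze native lysate against high salt, which helps release protein-bound IP6, then return it to assay buffer and test at subsaturating IP6. Activity that is retained, protease-sensitive, still present at higher melittin and not mimicked by BSA would be worth fractionating. Otherwise, I'd move on.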